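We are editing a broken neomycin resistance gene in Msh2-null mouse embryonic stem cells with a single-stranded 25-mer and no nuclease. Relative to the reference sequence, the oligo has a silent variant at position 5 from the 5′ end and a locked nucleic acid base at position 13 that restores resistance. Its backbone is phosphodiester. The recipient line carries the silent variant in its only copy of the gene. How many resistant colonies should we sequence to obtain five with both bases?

A colony's sequence combines whatever survives of the oligo with the flanking chromosome. After annealing, the oligo's 5′ arm is apparently cut away, so position 5 usually comes from the chromosome. A new change there would therefore need three phosphorothioate linkages immediately on its 3′ side.

Here, however, the chromosome already carries the variant. If the arm survives with probability s, the fraction of corrected colonies with both bases is s + (1 − s) = 1. Trimming costs nothing. Keep the ordinary backbone, sequence five colonies, and hold a few spares.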